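A rule fitted to one class of things treats that class's properties as universal. Today's reading supplied an example from the AMOEBA simulation model. A factor tuned on small alcohols shrinks a term describing the charge distribution around hydroxyl groups. Applied to glucose, it weakens hydrogen bonding at every hydroxyl, so the sugar seems less attracted to water.

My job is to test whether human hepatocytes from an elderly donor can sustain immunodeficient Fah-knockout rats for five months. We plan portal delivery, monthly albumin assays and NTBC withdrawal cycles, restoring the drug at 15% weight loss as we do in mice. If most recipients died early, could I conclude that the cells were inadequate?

I have an inherited constant too, and its error could pass for a property of my sample. The trigger corresponds to the scaling factor, mice to alcohols, and rats to glucose. It probably assumes weeks of tolerance, whereas unprotected rats die in about ten days. Late rescue could kill the hosts of perfectly good cells, and I would blame the donor.

Adjusting the constant is unlikely to suffice, because rat weight doesn't dependably follow liver injury. Nor is merely lowering the drug enough. I'll fix the timing instead: 7 days at 0.2 mg/L, then 4 at 5 mg/L, repeated from one week before surgery. Illness can shorten an injury phase, but nothing may lengthen it, since nine-day phases cost about half the animals.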